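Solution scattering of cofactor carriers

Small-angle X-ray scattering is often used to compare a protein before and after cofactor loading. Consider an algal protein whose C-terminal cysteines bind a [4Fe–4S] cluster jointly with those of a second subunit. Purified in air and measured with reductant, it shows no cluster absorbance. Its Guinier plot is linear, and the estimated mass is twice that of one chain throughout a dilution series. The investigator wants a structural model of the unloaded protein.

Fitting a two-chain model at this point would describe the sample, but perhaps not the apo protein. Vacant cluster ligands can capture a metal during expression or purification, and one colorless zinc ion can tie two chains together. An entire preparation may be linked this way. Reductant leaves the link intact, and ordinary scattering cannot resolve it. Prepare the following samples before modeling.

First, extract bound metal with 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, overnight at room temperature. Everything else depends on thorough removal, so do not substitute a short EDTA exposure.

Second, pass extracted and untreated protein through the same calibrated size exclusion column at equal concentrations in degassed, reducing buffer, collecting scattering as they elute. A halving of mass points to a metal bridge.

Third, replace the bridging cysteines with alanine and verify folding by circular dichroism or NMR. A variant that is monomeric both before and after extraction locates the link. Delete any second cluster site separately to see whether the bridging site is sufficient.

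Fourth, incubate chelator-free monomer anaerobically overnight with 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide. Desalt and measure again. Look for colored dimer from the wild type and only monomer from the variant. Perhaps only half or so will convert, so separate the species before fitting curves.

Fifth, determine iron and acid-labile sulfide without delay, because shared clusters can break down over hours. Provided the monomer is unloaded, clusters per dimer = (bulk iron per two subunits)/(4f), where f is the dimeric fraction of the protein. Deduct clusters held elsewhere to estimate occupancy of the bridge.

When these results agree, build the apo model from the extracted monomer. If pairing withstands both mutation and verified extraction, a true interface is likely. Support for the metal explanation is limited and indirect, so test it by elemental analysis of both preparations.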